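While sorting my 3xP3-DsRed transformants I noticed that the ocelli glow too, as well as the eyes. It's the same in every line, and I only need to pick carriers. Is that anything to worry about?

No, that's normal. 3xP3 is a Pax6-responsive promoter that is active in the ocelli as well as the compound eyes, so carry on picking carriers. The ocelli are especially handy in flies with pigmented eyes, where the pigment can hide much of the eye fluorescence.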